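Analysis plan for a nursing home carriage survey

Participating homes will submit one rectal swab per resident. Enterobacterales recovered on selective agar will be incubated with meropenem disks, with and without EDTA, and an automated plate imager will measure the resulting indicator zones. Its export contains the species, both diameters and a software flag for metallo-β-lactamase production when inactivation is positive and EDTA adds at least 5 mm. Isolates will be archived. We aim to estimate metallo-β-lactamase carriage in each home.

Each diameter reflects the drug left after exposure to a very dense suspension. Weak hydrolysis by a chromosomal serine enzyme, such as SED-1 in *Citrobacter sedlakii*, can empty the disk, and EDTA may prevent this by suppressing cells. An imager cannot distinguish that from metallo-β-lactamase (MBL) inhibition, so counting flags could inflate prevalence. Evidence is sparse and the error rate unknown, so we will verify flags individually.

1. Every flagged isolate will receive carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistant isolates with an MBL gene will count as confirmed.
2. All others will undergo inactivation testing with imipenem and imipenem-relebactam beside serine and MBL controls. Recovery with relebactam will support a serine enzyme. Low MICs, negative PCR and ceftazidime-avibactam susceptibility will not waive this step, because IMP-27 producers can show all three.
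3. Isolates still unexplained will be sequenced.

We will divide confirmed carriers by residents screened, then recalculate with unresolved carriers added. Flagged residents will stay on interim precautions throughout the workup.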